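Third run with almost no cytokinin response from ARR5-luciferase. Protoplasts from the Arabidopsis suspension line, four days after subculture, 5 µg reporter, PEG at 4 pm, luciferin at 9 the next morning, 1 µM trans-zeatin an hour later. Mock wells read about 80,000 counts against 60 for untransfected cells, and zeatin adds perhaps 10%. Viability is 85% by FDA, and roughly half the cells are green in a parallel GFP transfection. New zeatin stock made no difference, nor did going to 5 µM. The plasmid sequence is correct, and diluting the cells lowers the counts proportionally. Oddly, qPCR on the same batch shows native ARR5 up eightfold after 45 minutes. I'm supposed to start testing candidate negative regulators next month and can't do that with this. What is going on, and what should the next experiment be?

The likeliest problem is the overnight wait, probably because accumulated luciferase swamps the response. Your qPCR shows that the cells sense zeatin, but it measures new transcript, while the reporter carries 17 hours of basal expression. Longer luciferin equilibration is unlikely to help. Even when read early, ARR5-luciferase alone responds weakly, so also co-express a B-type regulator such as ARR2, since the native ones appear limiting.

I would do the following with one prep:

1. Transfect 200,000 cells with 3 µg reporter and 0, 0.5, 1 or 2 µg ARR2, keeping total DNA constant with carrier. Use four replicates and wash into hormone-free medium.
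2. Add 200 µM luciferin and start reading at six hours. Compare with eight hours and overnight, since timing may vary between cultures.
3. An hour later, add 1 µM zeatin or solvent to paired wells and read every five minutes for ten hours.
4. Subtract the mock area under the curve from the zeatin area, because ratios of total light understate effects. Choose conditions giving the largest difference relative to scatter.

If it stays flat, measure LUC and native ARR5 transcripts at 45 minutes, using DNase and no-RT controls because plasmid will amplify. If LUC rises, try less reporter or destabilised luciferase. If only native ARR5 rises, suspect the promoter fragment or backbone read-through and change to TCSn-luciferase. Mesophyll protoplasts are a well-established fallback.

Before screening candidates, show that ARR22 blocks the response and its non-phosphorylatable form doesn't. Titrate ARR22 to check that you can detect partial inhibition, since excess ARR2 might hide weak inhibitors.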